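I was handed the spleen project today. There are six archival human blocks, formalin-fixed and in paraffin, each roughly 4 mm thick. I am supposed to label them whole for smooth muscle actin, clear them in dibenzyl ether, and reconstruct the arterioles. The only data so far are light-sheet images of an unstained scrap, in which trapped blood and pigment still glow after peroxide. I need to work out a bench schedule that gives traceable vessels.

I will need copper sulfate for that glow. On slides I would use it last, but in a cleared block that would pull down the actin signal too, probably by acting on the bound dye. I can't rely on washing to undo it, so copper goes in ahead of the antibodies.

Will it wear off during a month of staining? The suppression lasts for weeks and survives clearing, so I have no reason to wait.

Once the peroxide is washed out, I'll book three hours on the shaker, under foil at room temperature, in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. PBS follows for an hour, another hour, and overnight. Then I can permeabilize, block, and stain.

I should test this first, since other labs' experience is uneven and the loss for my dye is unknown. I'll quarter one block to cover copper or none, with primary or without. At unchanged settings, I'll read background and signal minus background at the surface and middle. I want darker pigment with equally bright arterioles.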